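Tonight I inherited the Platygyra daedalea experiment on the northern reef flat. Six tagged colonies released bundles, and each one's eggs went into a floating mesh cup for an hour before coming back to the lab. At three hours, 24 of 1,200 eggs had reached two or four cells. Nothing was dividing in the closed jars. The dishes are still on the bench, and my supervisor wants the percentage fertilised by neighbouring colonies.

I must save these embryos for genotyping, because nothing else will establish whose sperm made them. Platygyra can self, and every egg was packed with parental sperm. Subtracting zero from 2% could credit the neighbours with fertilisation they had no part in.

I'll isolate the embryos now, before they become fragile, label them by mother and rear them for about 36 hours. Tomorrow I'll sample the donors and their potential mates. With several hundred SNPs, I can assign paternity while allowing selfing, errors and unsampled fathers. Non-maternal alleles will mark outcrossing. Purely maternal alleles, with about half the mother's heterozygosity, will point to selfing.

The jars need another look at six hours. Evidence for delayed selfing is slim, but fresh two-cell embryos then would suggest it here. Even jars that stay blank won't settle paternity.

I'll report 2% times the outcrossed fraction. If I type 20 larvae and none is outcrossed, that fraction's 95% upper limit is about 3/20, optimistic with so few mothers. For now, my supervisor gets "at most 2%, possibly all selfed."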